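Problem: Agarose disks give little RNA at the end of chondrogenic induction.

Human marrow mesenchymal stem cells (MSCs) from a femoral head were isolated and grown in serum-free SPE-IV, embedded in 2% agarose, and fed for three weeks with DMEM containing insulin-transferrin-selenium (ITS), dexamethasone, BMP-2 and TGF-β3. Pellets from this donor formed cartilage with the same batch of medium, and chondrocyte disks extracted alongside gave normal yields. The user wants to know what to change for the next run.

Add SPE-IV to the induction medium at 5%, or 5 mL per 100 mL final volume, from embedding until harvest. The low yield may reflect cell death. Marrow MSCs expanded without serum can die in agarose within about ten days on plain ITS induction medium. Pellets and chondrocytes tolerate that medium, so both controls can pass while the MSC disks fail. The supplement supports survival and still allows differentiation.

The rest of the recipe is high-glucose DMEM, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Renew it on each of the first three days, then at intervals of two to four days. Do not count on albumin-containing ITS+ as a substitute, since the protective component has not been identified.

To confirm the diagnosis, grow disks with and without SPE-IV and apply a live/dead stain near day 10. Leave the gels undigested, because releasing cells may itself kill them. The evidence comes from one laboratory, so regard 5% as a starting dose.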